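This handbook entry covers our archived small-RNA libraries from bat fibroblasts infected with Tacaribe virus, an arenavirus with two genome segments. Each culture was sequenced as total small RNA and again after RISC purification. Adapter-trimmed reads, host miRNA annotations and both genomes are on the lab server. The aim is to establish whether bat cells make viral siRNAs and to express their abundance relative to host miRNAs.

Inspect the viral reads before counting by size. In the related virus LCMV, abundant RNAs from viral 5′ ends carry a non-templated G and appear largely Dicer-independent. They peak at 20 nt, spill into the 21–23-nt window and survive RISC purification. That evidence comes from one virus, so step 3 decides whether filtering applies here.

1. Map 18–32-nt reads to a combined bat and viral reference with complete termini. Use STAR local alignment, at least 16 matched bases, a maximum mismatch fraction of 0.1, no splicing, and length-scaled score and match thresholds of zero. End-to-end alignment would discard overhanging reads or treat the G as a mismatch.
2. Accept up to three soft-clipped bases and include them in read length, since aligned length understates size. Keep multimappers, counting each once, because the termini resemble each other.
3. Rank viral reads by abundance, recording position, strand, length and extra bases. Adopt the filter only if a comparable terminal species appears.
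4. Flag reads starting at either end of either segment with a non-templated 5′ G. Reverse-strand records show a trailing C. Check whether the reference already contains this base, which would conceal it.
5. Count unflagged 21–23-nt reads on both strands. Leave the termini unmasked, because likely Dicer products can concentrate there too.
6. Calculate 1,000,000 × that count ÷ host miRNA reads. Repeat with flagged 21–23-nt reads included and report both, since exclusion may remove real siRNAs.
7. Look for a peak near 22 nt on both strands. Tally 5′ positions modulo 22 per strand, across each segment and within the terminal 100 nt, where phasing is less diluted. Confirm that no single sequence explains the dominant register, and compare with Dicer-deficient cells if available. Without a peak, report only candidate siRNA-sized reads.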